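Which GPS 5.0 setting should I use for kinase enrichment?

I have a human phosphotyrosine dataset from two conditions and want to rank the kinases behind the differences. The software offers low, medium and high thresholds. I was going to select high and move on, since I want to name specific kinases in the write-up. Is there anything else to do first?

Best answer: Start with low for these models, then verify it. High corresponds to a 4% false-positive rate and low to 15%, yet high tends to leave more tyrosine kinases sharing much of their target lists. These include distant relatives, so several apparently independent hits could reflect the same sites.

To verify, get raw scores across a reference proteome and restrict them to known phosphotyrosines. Threshold at 15%, 9% and 4%. For two lists of sizes a and b with s sites in common, the Jaccard index is s/(a + b − s). See how many kinases score around 0.5 or more against another, and use the threshold that minimises that number without sacrificing too many sites. Name any that stay entangled as a group.

The models may all rank well-studied sites highest, though that explanation isn't settled. Look at whether kinases per site at 4% increase with database listings, and whether removing the busiest sites reduces overlap.

Redo this for serine/threonine kinases or another tool, where stricter often does separate better. None of it tells you whether the assignments are correct.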